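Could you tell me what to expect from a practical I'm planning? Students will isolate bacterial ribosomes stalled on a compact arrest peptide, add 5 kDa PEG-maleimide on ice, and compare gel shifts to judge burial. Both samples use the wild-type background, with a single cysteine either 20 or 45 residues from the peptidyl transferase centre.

Comparing two raw percentages is risky when the samples have different upper limits, since the one with less room to rise looks suppressed. That happens between variants of an arrest peptide: an extended mutant can label less than compact wild type even outside the tunnel, and so seem more deeply buried.

For that you need two backgrounds, each with its own plateau. Your students will be sampling two points along a single peptide's protection curve, so the ordinary reading holds.

Expect little shift at 20, which is inside the tunnel even in an extended chain. Expect a clear one at 45, though half or more of the material may stay unshifted. Have them calculate shifted over total and call the weaker site the buried one.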